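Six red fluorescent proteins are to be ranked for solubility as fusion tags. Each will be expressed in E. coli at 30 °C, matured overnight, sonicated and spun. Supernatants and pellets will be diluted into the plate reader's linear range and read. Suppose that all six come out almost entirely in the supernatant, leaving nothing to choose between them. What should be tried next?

A tie at the top suggests a saturated detector, but the dilutions exclude that. Consider instead that the quantity is defined by where material ends up. Anything that arrives there by another route is counted too, and the worst performers can gain the most. A sludge test, for example, scores all carbon leaving solution as biodegraded, although some probably just sticks to sludge or glass.

Here, everything that escapes the pellet is scored as dissolved. Fluorescent proteins can be bright while aggregated, and sonication can carry aggregates into the supernatant, probably as fragments too small to sediment. The tie could therefore conceal a poor tag.

The next step is to extract with mild detergent and no sonication. Grow replicate cultures, including mEGFP as a soluble control. Add 4 mL of B-PER per gram of wet cells, rock for 15 minutes at room temperature, and spin above 20,000 × g for 10 minutes. Resuspend each pellet to its supernatant's volume in the same reagent. Rank by S/(S + P), where S and P are the background-subtracted fluorescence of supernatant and pellet.

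Laboratories report mixed results, so check the effect by splitting a few cultures between the two methods. If mEGFP extracts fully both ways, suspect aggregation in any candidate that extracts well only with sonication.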